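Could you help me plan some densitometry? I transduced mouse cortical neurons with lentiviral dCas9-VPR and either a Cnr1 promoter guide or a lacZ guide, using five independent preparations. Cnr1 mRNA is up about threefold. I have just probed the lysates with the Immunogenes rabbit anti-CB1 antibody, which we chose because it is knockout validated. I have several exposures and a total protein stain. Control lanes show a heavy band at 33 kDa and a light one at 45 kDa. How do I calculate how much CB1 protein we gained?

Commit to the light ~45 kDa band as your primary readout before measuring anything. With this antibody and an mRNA increase like yours, expect it to rise about two- to fivefold while the heavy ~33 kDa band stays essentially unchanged. Disappearing in a knockout shows that a band depends on Cnr1, but does not show that it grows with extra transcription.

Measuring the heavy band could therefore convince you that activation failed. A box around both also understates the response. If the responsive band supplies a fraction f of the control signal and rises F-fold, the sum changes by 1 + f(F − 1). Tripling a band that supplies 20% gives only 1.4-fold overall.

1. Run a lysate dilution series and find the linear range of each band, using separate exposures if necessary. Saturation could make the heavy band look falsely constant.
2. Box the bands individually, subtract local background, and divide each signal by the lane's total protein.
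3. Divide each normalized value by the mean for that same band in the lacZ controls.
4. Report both fold changes with their spread across preparations, even if one band does not move.
5. Check that protein and mRNA agree in direction. They need not rise in proportion.
6. Confirm the increase with a second antibody, such as Cayman anti-CB1, or test whether a CB1 agonist suppresses synaptic transmission more strongly.

Label the bands by apparent mass. Glycosylation and alternative splicing are possible explanations for the pair, but their identities are unresolved, so do not call the lower one immature or nonspecific.

The evidence for this pattern is narrow, and other labs' results are mixed. Check that it repeats across your own preparations, and include knockout lysate if you can get it.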